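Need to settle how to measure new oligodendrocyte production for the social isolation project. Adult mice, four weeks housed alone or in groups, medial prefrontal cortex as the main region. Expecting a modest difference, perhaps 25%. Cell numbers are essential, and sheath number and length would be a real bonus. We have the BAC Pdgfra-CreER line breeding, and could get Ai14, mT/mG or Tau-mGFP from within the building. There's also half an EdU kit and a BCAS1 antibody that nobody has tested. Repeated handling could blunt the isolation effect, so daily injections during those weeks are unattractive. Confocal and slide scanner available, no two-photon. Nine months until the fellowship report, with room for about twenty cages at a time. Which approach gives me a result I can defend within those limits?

I'd use Pdgfra-CreER; Ai14 fate mapping, with tamoxifen finished before isolation. Filled cell bodies are easy to count, and there is no handling during the four weeks.

1. Cross now, allowing about four months to reach induced adults, three for two cohorts and two for analysis.
2. Give tamoxifen at 75 to 100 mg/kg daily for five days at eight weeks old. Wait ten days, then randomize within sex and litter. Include a few oil controls, since Ai14 can leak.
3. Run about ten isolation cages and six group cages per cohort, treating the cage as the experimental unit. Assuming a 20% coefficient of variation, twelve units per condition gives roughly 80% power for your difference.
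4. Count tdTomato/ASPA double-positive cells blind in four to six matched sections. Report density and fraction of labeled lineage cells, checking recombination efficiency with PDGFRα.

For sheath number and length, avoid pairing Tau-mGFP with your BAC driver, since widespread GFP can obscure individual cells even after one tamoxifen dose. If time and space allow, import the separate, less efficient Pdgfra-CreERT2 line (Rivers) for a small Tau-mGFP cohort. Pilot it for resolvable cells, then trace by confocal in sections at least 100 µm thick. Otherwise, pilot mT/mG with your driver and low-dose tamoxifen, though labeled OPC membranes crowd the picture.

If breeding stalls, use EdU in drinking water at 0.2 mg/ml, though you'll need extra powder and will miss cells that differentiate without dividing. Test BCAS1 on spare tissue now, but treat it as a supporting snapshot of ongoing differentiation.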